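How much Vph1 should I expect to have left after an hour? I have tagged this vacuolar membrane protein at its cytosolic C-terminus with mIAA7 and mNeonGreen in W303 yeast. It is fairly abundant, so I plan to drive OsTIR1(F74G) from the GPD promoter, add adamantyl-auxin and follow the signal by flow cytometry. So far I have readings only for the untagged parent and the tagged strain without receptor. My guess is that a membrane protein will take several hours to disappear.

Best answer: Swap GPD (TDH3) for ADH1, and expect a much faster loss. With that moderate promoter, Vph1 can drop by about 90% in 30 minutes and by over 95% in an hour.

ADH1 already supplies enough receptor. GPD buys you nothing, and it can both lower Vph1 before treatment and leave more behind afterwards. Surplus receptor may occupy the target and the ubiquitin ligase separately instead of joining them, although that is unproven. The penalty varies between targets and the evidence is limited, so run both promoters together if you want to know its size.

Give growing cells 0.5 µM adamantyl-auxin and read them at 0, 15, 30, 60, 90 and 120 minutes. Call your untagged reading B, your receptor-free reading N and the time course F(t). The fraction remaining is (F(t) − B)/(F(0) − B), and the loss before treatment is 1 − (F(0) − B)/(N − B).

If Vph1 levels off above 10%, try the weaker RNR1 promoter alongside ADH1 before you consider adding receptor.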